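A memory researcher would naturally assume that someone who calls a lookalike picture "new" has spotted the change. Yet forgetting the original produces the same answer, so a category of pictures that is hard to recall can seem especially well discriminated.

A biochemist likewise takes the slower tumbling of a fluorescent probe to mean that it has bound its target. But DNA and RNA in a cell extract also raise the reading, probably by thickening the liquid. Both scores have a second way of going up.

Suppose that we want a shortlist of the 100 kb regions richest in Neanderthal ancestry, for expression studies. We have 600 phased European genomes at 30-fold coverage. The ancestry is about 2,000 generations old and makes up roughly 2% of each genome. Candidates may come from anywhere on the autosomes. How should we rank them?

We would be ranking unlike regions on an inferred quantity. Whatever else raises that quantity helps to decide the winners. Here, low recombination does what forgetting and nucleic acids do above: it leaves physically longer tracts, which calling programs find more easily. The list will probably overrepresent such regions and omit good candidates elsewhere. Extra genomes cannot restore a tract missed in every carrier.

Neanderthal maps from different callers agree only weakly at tens to hundreds of kilobases, and well only above several megabases. Their fine-scale correlation with recombination can even turn negative, depending on caller and threshold. Run several callers, computing frequency from both mean posterior probabilities and thresholded calls. Correlate the maps scale by scale with wavelets, and rank at the scales where they agree. Treat any 100 kb peak as provisional, and plot the candidates against recombination rate even if every caller supports them, because callers can share a bias.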